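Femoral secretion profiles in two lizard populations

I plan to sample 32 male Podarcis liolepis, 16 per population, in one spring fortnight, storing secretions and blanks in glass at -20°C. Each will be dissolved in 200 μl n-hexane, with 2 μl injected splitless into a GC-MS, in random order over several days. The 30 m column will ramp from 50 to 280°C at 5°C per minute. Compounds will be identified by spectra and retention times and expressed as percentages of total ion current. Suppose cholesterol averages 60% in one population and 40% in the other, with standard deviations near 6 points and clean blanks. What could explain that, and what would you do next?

If this difference proved wrong despite clean blanks and random injection order, I would look for something that travels with the population. My first candidate is the amount of secretion, since every sample goes into the same volume. Larger samples could saturate the cholesterol signal or lift more minor peaks above the integration threshold, both lowering its percentage. However, moving from 40% to 60% changes the ratio of cholesterol to everything else 2.25-fold. That would require severe distortion and consistently different loading between populations. Splitless injection could overload cholesterol, but I would expect an effect that large to show in peak shapes and total signal, and variable sample sizes would tend to broaden the fairly tight distributions.

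I also wonder about late compounds, because sterols and waxy esters generally need a hold at 280°C. Missing some would change the denominator, but the same cutoff would not create a difference between identical mixtures.

Finally, I could misread correct percentages. Sixty units of cholesterol with 40 of other compounds gives 60%, while the same 60 with 90 gives 40%. Cholesterol itself need not have changed.

I would read this as a real difference in the relative composition of the measured lipids. Climate, diet, age, reproductive state or ancestry could explain it, and two populations cannot separate those causes. Next I would rerun a few extracts diluted with a long final hold, examine ratios between individual compounds, and quantify cholesterol in weighed secretions with an internal standard. Testing the cause would then need more populations or common-garden rearing.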